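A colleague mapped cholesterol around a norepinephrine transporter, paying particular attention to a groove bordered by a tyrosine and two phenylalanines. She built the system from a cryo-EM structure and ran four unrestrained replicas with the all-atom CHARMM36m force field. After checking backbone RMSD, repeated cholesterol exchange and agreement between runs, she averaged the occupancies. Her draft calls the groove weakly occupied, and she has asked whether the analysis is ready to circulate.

An aromatic-lined groove with little cholesterol would deserve a particular check in Martini 2.2 with ElNeDyn. There, the network holds backbone beads while a coarse-grained side chain can swing artificially from the core into the membrane. Binding can change although the backbone looks normal. One would compare orientations with an atomistic reference and restrain any artificial flips throughout production.

Her runs, however, are all-atom. Side-chain packing and torsions are represented explicitly, and there is no coarse-grained model or elastic network to produce that artifact. Simulations like hers are part of the reference against which a coarse-grained flip would be judged. If her tyrosine moves, that alone gives no reason to pin it, and doing so could remove motion that belongs in the average. Her usual approach is the right one.

The review can therefore follow the ordinary steps. First, she should state how much of each trajectory was discarded while the membrane equilibrated, since early contacts depend on the starting lipid positions. Second, she should give the groove residues and contact cutoff, and use the same definition in all four runs.

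Third, each run's occupancy is its number of occupied frames divided by its number of analyzed frames. The mean should carry an uncertainty calculated across replicas, because neighboring frames are not independent. With four runs, the standard error is their standard deviation divided by two.

Fourth, she should include the arrivals and departures she has already checked. Cholesterol exchange can be slow in atomistic membranes, and those events show that the groove had opportunities to fill. Finally, she should state the membrane's cholesterol fraction and show the other lipid-facing sites for comparison, so that readers can interpret the word "weakly."

With those details in the draft, it can circulate. Low occupancy is a reasonable finding for this force field and composition, and it calls for no added restraint or rerun.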